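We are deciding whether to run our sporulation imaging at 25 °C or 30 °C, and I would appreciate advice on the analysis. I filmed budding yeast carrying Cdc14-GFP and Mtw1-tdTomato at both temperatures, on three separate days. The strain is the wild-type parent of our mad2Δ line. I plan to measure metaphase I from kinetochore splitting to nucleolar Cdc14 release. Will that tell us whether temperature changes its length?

Yes, go ahead with the movies you have. Cdc14 becomes misleading in meiotic cells lacking Mad1 or Mad2, where release frequently comes before splitting and bulk Rec8 loss is needed to identify anaphase I. You imaged the wild-type parent, which has both proteins, so release remains a sound marker.

For every cell, record when the single kinetochore cluster resolves into two and when Cdc14 first disperses from the nucleolus. The elapsed time is your metaphase I duration. Write down one definition of dispersal and use it at both temperatures, ideally with the file names masked. Keep a count of cells whose recordings end before release, since silently omitting them would favour short metaphases.

Plot the individual durations, calculate a median for each temperature on each day, and compare those medians within days. Treat the days as your replicates. Report the frame interval with the difference, because it limits how precisely you can time any one cell. This comparison gives you no reason to build a Rec8 strain.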